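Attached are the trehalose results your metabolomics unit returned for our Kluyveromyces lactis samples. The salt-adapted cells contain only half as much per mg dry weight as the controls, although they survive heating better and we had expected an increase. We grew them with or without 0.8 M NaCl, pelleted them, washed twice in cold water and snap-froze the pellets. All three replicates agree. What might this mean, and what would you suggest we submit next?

My best bet is that the water washes released trehalose from the salt-adapted cells. Moving from 0.8 M NaCl into water is a severe osmotic downshock, which can make yeast lose solutes rapidly, especially when cold. The controls experience much less shock, and the bias would repeat in every replicate. I'm going by your description, as I can't see the attachment.

The decrease could also be real, because K. lactis relies largely on glycerol for osmotic adjustment, and heat shock proteins could explain the better survival. Growth phase matters too, since controls nearer glucose exhaustion would accumulate trehalose.

I'd submit the following from three independent cultures per condition, harvested at the same stage of exponential growth:

1. Send cells collected by rapid filtration, rinsed briefly with sugar-free solution of matching osmolarity and frozen immediately.
2. Include cells from the same cultures washed in water as before.
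3. Add the wash liquids and spent medium, using defined medium if possible because yeast extract contains trehalose.

Request glycerol as well, tell the unit about the salt, and normalise to protein or cell number, since retained salt inflates dry weight.

Higher trehalose after matched rinsing, with the missing amount in the water washes, would confirm leakage. If it stays low, accept the decrease and test heat survival in a trehalose synthesis mutant. Such a mutant may be osmotically fragile, and deaths during dilution could differ between treatments and distort survival. So first compare its colony counts after dilution in your usual buffer, its growth medium and 1 M sorbitol, with and without salt adaptation and heating, and use a diluent that preserves recovery.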